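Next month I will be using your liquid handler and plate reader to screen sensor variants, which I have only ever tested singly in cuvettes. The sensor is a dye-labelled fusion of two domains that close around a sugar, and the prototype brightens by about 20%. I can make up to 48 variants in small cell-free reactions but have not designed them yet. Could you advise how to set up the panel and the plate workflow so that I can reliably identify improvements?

I would spend the panel mainly on dye position, which usually matters most, and screen in two rounds. Start with eight sites and three linkers (roughly 5, 10 and 20 residues), saving the other 24 variants for combining winners and trying a different dye, such as ATTO520. Choose exposed sites outside the sugar pocket whose distance to a tryptophan changes on closure, since contact quenches dyes such as TAMRA and ATTO655. Make the prototype alongside each batch, plus a no-template reaction.

If the domains fold independently, let two of the eight sites be a short N-terminal tag, one in each domain order. Having the domain richer in exposed tryptophan next to the dye is the better bet, though it may not win for your pair. Keep to one dye per molecule for now, since two can quench each other with or without sugar and shrink the response.

First, reproduce your 20% response in a plate. Use black, non-binding 384-well plates with 40 µL per well, about 20 nM sensor and your usual buffer with 0.01% Tween 20. Alternate buffer and sugar across prototype wells, aiming for variation below 2% in the after/before ratio. Fix the gain with room for threefold brightening, and hold the temperature steady.

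Purify the variants with tag-binding magnetic beads and desalt them, because free dye dilutes the response and cell-free mixes can contain sugars. A fluorescence scan of a gel will reveal truncations and leftover dye.

Give each variant triplicate wells of buffer, sugar near the prototype's midpoint, and sugar at about 100 times that. Scatter the replicates, and include blanks and the prototype on every plate. Read the baseline, add 4 µL, mix, spin out bubbles, and read at 5, 15 and 30 minutes. Divide each blank-subtracted reading by its own baseline, then by the same ratio for buffer additions. This cancels most differences in yield, dilution and bleaching.

Rank by fractional change, keeping variants that dim strongly too, but distrust any below about five times the blank. Remake the best four to six that beat the prototype by three standard deviations, then run twelve-point titrations, a non-binding sugar control and a cuvette check.

If nothing improves, compare brightness in 6 M guanidine, corrected against free dye. Little brightening means there is little quenching to release, so add a tryptophan near the dye in round two. Strong brightening means sugar releases too little of the existing quenching, so move the dye instead of adding quenchers.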